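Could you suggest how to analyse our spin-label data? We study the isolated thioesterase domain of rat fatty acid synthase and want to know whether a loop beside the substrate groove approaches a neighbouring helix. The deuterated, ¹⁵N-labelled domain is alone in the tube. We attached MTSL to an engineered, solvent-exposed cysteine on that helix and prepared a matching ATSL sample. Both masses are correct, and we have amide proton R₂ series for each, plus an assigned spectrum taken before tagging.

Go ahead with your ATSL sample as the diamagnetic reference. The setting that calls for caution in synthase work is a label on a carrier protein's phosphopantetheine arm. There, replacing MTSL with ATSL can pin the long tether in two persistent states and split key signals, so ascorbate reduction of the MTSL sample is preferred. Your label is attached directly to an exposed helix, and nothing in the tube has such an arm.

1. Compare the ATSL spectrum with your assigned one, as you would after any labelling. Transfer the assignments and confirm one peak per amide, with changes mostly near the cysteine.
2. Confirm that both samples were measured at the same pH, temperature and concentration.
3. Fit each series to I(t) = I(0)exp(−R₂t), subtract the ATSL rate from the MTSL rate to obtain Γ₂, and propagate the fitting errors.
4. Plot Γ₂ along the loop. Values well above the uncertainty support an approach to the helix, although brief close visits can dominate the signal.

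You need no further sample for this analysis.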